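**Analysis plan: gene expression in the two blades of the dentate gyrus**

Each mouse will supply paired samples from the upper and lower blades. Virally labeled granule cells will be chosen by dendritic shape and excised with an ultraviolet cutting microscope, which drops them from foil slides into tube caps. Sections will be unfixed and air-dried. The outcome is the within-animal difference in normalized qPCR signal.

**Reporter.** We will label roughly one cell in ten with directly fused ChR2-YFP. Its multipass anchor preserves somatic and dendritic fluorescence through drying and solvents. Cytosolic and farnesylated GFP are unsuitable because their signal is lost during section processing, whichever laser follows.

**Feasibility.** Support for retention in tissue is qualitative and comes from glass slides. We will therefore require recognizable dendrites on fully processed, unfixed foil slides. Fixed tissue would give false reassurance.

**Collection.** Sections of 10–12 µm will dry for five minutes, then receive 75%, 95% and 100% ethanol (30 seconds each) and xylene (one minute). We will promptly excise 100–300 somata per blade, lysing batches within an hour.

**Analysis.** After amplification, we will confirm cell markers and reporter enrichment over unlabeled neighbors, then test paired ΔCt differences across mice. Channel expression may itself influence transcripts.

**Contingency.** If shape is dropped as a criterion, we will first pilot our existing soluble EGFP, embedding fresh and holding sections frozen until rapid dehydration.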